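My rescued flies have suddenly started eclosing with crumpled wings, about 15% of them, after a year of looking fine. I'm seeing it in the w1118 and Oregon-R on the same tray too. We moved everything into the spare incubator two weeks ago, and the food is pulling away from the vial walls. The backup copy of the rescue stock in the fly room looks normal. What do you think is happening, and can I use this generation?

The spare incubator is most likely too dry. Shrinking food points to water loss, and dehydrated flies often fail to expand their wings. With both control stocks affected and the backup normal, there's no reason to suspect your rescue.

Put a temperature and humidity logger on that shelf for 48 hours to separate the possible causes:

- If humidity is below about 50%, add a wide pan of water and aim for 60 to 70%.
- If humidity is fine, the fan may be drying the vials directly, so move the tray out of the draught.
- If temperatures reach 29 to 30°C, heat may be contributing. Reset to 25°C using the logger, since the display may be wrong.

Flip everything onto fresh food now, and add a few drops of sterile water to dry vials containing larvae. Keep a sibling set in the fly room for comparison. Existing pupae may still emerge crumpled, but the next generation should look normal. If only the fly room set recovers, stop using the incubator. If neither does, check the food batch.

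Normal-looking flies from this generation are fine for stock keeping and crosses. I wouldn't collect phenotype, behaviour or lifespan data from them, because they also developed under stress. Start experimental crosses from the backup, with controls raised alongside.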